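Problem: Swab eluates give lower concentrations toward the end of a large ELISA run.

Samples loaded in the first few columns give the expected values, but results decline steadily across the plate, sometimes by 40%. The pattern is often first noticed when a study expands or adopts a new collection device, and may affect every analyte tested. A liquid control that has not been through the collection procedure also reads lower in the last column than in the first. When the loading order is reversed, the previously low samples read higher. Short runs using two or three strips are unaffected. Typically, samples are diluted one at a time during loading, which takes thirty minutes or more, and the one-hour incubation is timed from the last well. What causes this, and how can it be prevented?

The cause is assay drift from unequal incubation times. Binding starts as soon as a sample enters its well, so the first wells get ninety minutes or more while the last get sixty. Because binding has not reached equilibrium, late samples read low against standards loaded first. The falling liquid control excludes the swabs, and the reversal shows that the effect follows loading order.

To prevent it:

1. Prepare all standards, controls and sample dilutions beforehand in an uncoated, low-binding plate arranged in the final layout. Allow about 30 to 50 µL extra per assay well, and keep it covered.
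2. Bring samples and reagents to room temperature, since cold liquid slows binding.
3. Transfer with a multichannel pipette and fresh tips, aiming to fill the plate within three to five minutes.
4. Add conjugate, substrate and stop solution in the same order and at the same pace. With several plates, stagger the starts and give each its own timer and standard curve.
5. Randomise study groups across the plate, and place the same control at the beginning, middle and end.

To confirm the fix, run one mid-range pool across a whole plate. The first and last columns should agree within about 10%, with no steady trend. If a slope remains, check substrate and stop timing, then whether wells are drying after washing.

If rapid transfer is impossible, run two or three strips at a time, each batch with its own standards. A longer sample incubation, such as two hours with shaking or overnight at 4 °C, also makes the delay matter less, but needs revalidating.

Affected samples are best rerun, particularly if groups were loaded in blocks, because drift can imitate a biological difference. Correction by loading position is only approximate and needs controls spread across the original plate.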